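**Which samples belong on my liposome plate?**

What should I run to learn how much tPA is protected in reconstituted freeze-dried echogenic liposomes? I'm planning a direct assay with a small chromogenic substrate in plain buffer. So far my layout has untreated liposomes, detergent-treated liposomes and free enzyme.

In these liposomes, tPA that PAI-1 cannot reach can still cleave small substrates, so your layout could score it as external.

Run liposomes and free enzyme untreated (A), with excess PAI-1 (B), with detergent (C), and with detergent preceding PAI-1 (D). Activity that persists in B, but largely vanishes in D and in inhibited free enzyme, is shielded tPA.

Different labs get different gains from lysis, so check yours, dividing C by the free enzyme's C/A. With a clear gain over A, begin with the untested formula 100 × [1 − (A − B)/corrected C]. Without one, use 100 × B/A.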